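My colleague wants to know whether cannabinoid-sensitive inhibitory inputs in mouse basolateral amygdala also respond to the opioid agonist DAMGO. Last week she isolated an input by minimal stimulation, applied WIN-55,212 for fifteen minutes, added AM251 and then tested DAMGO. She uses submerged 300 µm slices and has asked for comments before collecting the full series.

Prolonged WIN washes out poorly, and chasing it with AM251 means testing DAMGO with CB1 receptors occupied. Identifying the input takes much less exposure. Give 1 µM WIN for just 2 minutes at 10-12 ml/min and 32 °C, comparing the averaged dip, failures included, with equally long baseline windows. Wash in plain solution for about 5 minutes, and add DAMGO only after a stable return to baseline. Support for this recovery is thin and comes from rat hippocampus, so pilot it in amygdala. If suppression persists, move WIN to the end.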